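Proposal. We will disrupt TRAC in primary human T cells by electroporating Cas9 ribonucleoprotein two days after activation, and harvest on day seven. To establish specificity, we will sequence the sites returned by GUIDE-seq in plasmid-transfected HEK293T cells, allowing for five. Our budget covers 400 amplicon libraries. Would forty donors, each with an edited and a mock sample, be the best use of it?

Review. The donor count depends on the panel, and yours is selected entirely in a substitute for the cells of interest. Replication sharpens the measurements that you choose to make, but whatever the substitute leaves out is absent from every replicate.

GUIDE-seq can overlook uncommon breaks, and HEK293T cells may rank sites differently from T cells, possibly owing to chromatin, repair or delivery. Forty clean donors could thus lend great confidence to an underestimate.

In blood progenitors, sites identified only by computation can carry indels while all the cell-line hits stay at background. That rests on limited evidence, and for T cells it is a suspicion, which you can check by sequencing both kinds of candidate. Add a COSMID search with up to three mismatches in the 19 PAM-proximal bases, and budget for the combined list. If it comes to fifty sites, three donors with mocks will take 300 libraries. Edit their T cells at the intended dose, deep-sequence every site, and reserve the remaining hundred libraries for confirming faint signals in fresh donors.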